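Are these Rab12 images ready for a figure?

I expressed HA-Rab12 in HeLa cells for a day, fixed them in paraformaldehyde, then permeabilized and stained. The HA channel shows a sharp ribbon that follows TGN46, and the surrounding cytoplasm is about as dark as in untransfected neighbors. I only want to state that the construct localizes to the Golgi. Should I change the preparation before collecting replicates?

Keep your preparation. The time to change it is when excess cytosolic Rab12 gets fixed in place and drowns out the Golgi, which can happen with a tag on either terminus. People then give live cells a short, ice-cold digitonin treatment and rinse away the soluble protein before adding fixative. Reports of success vary among labs, so anyone trying it should compare treated and untreated coverslips.

Your cytoplasm is already near background and the ribbon is distinct. There is no haze to clear, and extraction could cost you cells or loosely bound protein.

Repeat the same fixation on independent transfections. Keep the untransfected control, and use single-antibody stains to confirm that TGN46 fluorescence is not leaking into the HA channel. Collect unsaturated confocal sections from several fields, then show the separate channels beside the merge. If the pattern repeats, report that HA-Rab12 is detected at the Golgi, without implying that it occurs nowhere else.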